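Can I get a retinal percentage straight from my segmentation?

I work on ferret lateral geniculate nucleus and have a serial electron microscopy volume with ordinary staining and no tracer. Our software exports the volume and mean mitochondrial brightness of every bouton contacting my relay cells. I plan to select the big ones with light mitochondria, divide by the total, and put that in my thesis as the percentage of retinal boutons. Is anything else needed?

Best answer: Yes, because your filter may also collect F2 boutons, the dendritic terminals of interneurons, which can be equally big and light. Drop the size cutoff and examine every pale or borderline candidate all the way around. One that both receives and makes synapses is F2. Follow the others back, rejecting any whose parent is a dendrite with release sites and flagging unclear origins. Until then, call your percentage "putatively retinal, possibly including interneuron terminals." Experience differs among labs, and mouse observations may not transfer, so check how many ferret candidates actually fail.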